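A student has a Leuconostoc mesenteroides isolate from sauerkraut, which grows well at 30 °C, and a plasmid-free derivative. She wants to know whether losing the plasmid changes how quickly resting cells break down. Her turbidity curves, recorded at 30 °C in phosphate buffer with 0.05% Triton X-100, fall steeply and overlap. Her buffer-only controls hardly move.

**Do the strains autolyse alike?**

She cannot tell yet. Triton permeabilizes membranes and can erase membrane-dependent differences, while her controls lysed too little to reveal any.

**What should she run next?**

She should split each washed suspension four ways: 30 °C and a moderately higher temperature, such as 37 °C, each with and without Triton.

**Which comparison deserves most attention?**

Warm, detergent-free buffer does, because warming can increase lysis without dissolving membranes. She should judge the strain gap there against variation among independent cultures. The evidence comes from lactococci, so Leuconostoc may behave differently.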